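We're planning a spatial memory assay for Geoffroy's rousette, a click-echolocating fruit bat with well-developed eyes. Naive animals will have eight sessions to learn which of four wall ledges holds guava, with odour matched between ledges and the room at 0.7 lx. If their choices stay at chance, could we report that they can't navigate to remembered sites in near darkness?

That claim assumes a memory has formed, yet the only opportunity to form one is under your most limiting condition. Storing a location can take richer input than finding it again, so chance scores may come from animals with nothing to recall.

Your bats might never see the ledges well enough to learn their arrangement, and you would deny them an ability you hadn't tested.

Their relative, the Egyptian fruit bat, can use a familiar perch in dim light but may fail to learn a new one there, probably because it learns layouts visually. I can only suspect the same of yours, so check. Train a group at about 28 lx to 80% success on two consecutive days, then retrain at 0.7 lx with the ledges unchanged. If they regain criterion while dim starters remain at chance, report a limit on learning.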